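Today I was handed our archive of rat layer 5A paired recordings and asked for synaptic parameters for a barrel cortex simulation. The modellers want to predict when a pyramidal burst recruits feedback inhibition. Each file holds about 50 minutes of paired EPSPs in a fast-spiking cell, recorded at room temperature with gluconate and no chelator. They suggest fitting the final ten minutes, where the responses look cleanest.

Fitting those sweeps would probably make the model synapses too strong and too depressing, recruiting inhibition too early in a burst. At this connection, dialysis of the presynaptic neuron seems to push release probability up, even with no added chelator. I should expect a near doubling over 20–30 minutes, with fewer failures and a lower paired-pulse ratio. That may be why the late sweeps look so clean.

I need both break-in times for every file. I will plot five-sweep means, then calculate amplitude, failure fraction and mean EPSP2 divided by mean EPSP1 separately for the first ten minutes after pyramidal break-in and for the plateau. The early set is my better estimate of intact transmission, but we should simulate both.

That timing assumes a presynaptic source, for which the evidence is slim. I will request recordings that keep one partner for 45 minutes and replace the other, in both directions, to see which fresh cell restarts the rise. Analogy cannot answer this, and I must not rescale our layer 2/3 inputs, because that connection stays steady.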